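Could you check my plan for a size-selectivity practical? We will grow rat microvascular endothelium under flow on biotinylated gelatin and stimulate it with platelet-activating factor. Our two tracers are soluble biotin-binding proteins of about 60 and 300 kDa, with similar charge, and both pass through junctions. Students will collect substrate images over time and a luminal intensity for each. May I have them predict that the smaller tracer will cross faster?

Yes, that is the right prediction. I would hesitate if one tracer were a streptavidin quantum dot. In this kind of culture, dots give about fourfold the resting apparent permeability of avidin despite being larger, and whether they actually cross is unsettled. You have two similarly charged proteins that share the junctional route and differ greatly in size, so the usual reasoning holds.

Before class, use cell-free channels to confirm that fluorescence is linear and that the coating has binding capacity to spare. Have students run each protein separately at 0.09 µM in Ringer's solution with 1% albumin. They should record luminal intensity, then photograph the substrate during short tracer-free flushes every 2 minutes for 20 minutes, before and after adding 10 nM platelet-activating factor.

To obtain permeability, they divide the accumulation slope by luminal intensity and multiply by the channel's volume-to-wall-area ratio. That division also accounts for the labels' different brightness. Warn them that resting deposits will be faint, and keep the prediction that the 60 kDa protein crosses faster.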